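Cell biologists would naturally assume that a drug producing granule-like spots promotes stress granules, the RNA clusters of stressed cells. Yet the splicing inhibitor madrasin produces spots of another kind, and splicing inhibition actually suppresses true granules. Resting cells have almost none, so seeing the suppression requires an added stress.

Vessel cultures hold a related surprise. Stem cell spheroids form similar networks with or without added growth factors, probably by supplying their own, but a compound can destroy vessels in just one medium. In both systems, an effect needs a second input to show.

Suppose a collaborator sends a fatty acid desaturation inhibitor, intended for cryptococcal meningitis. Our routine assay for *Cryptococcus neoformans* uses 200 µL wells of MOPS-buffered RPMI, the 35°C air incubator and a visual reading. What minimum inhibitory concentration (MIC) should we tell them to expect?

The routine lacks an input present in real use, and such omissions tend to shrink effects. Our equivalent of the stressor or growth factors is tissue CO2, so expect an MIC that may be too high, making a good lead look worthless. Unlike the two vessel media, our conditions have a clear ranking, since CO2 better represents the host.

An inhibitor of this kind can fail in air yet work in 5% CO2, probably through altered membranes. Evidence is too sparse to predict a value, so measure it:

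1. Prepare paired twofold dilutions without serum or Tween.
2. Inoculate both to 1,000 cells/mL from one suspension.
3. Incubate in air and 5% CO2, both at 35°C for 72 hours.
4. Confirm adequate control growth and stable pH.
5. Report both MICs, and deprioritise only if both show inactivity.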